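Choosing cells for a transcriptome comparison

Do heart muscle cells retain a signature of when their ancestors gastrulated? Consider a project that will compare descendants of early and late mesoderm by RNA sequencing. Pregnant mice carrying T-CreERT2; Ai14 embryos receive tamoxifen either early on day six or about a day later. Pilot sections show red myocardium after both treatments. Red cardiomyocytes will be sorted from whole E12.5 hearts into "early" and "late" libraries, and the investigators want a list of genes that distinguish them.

The "early" library is defined only by its dose time, although the driver grows stronger while that dose is still active. Tamoxifen works for a day or longer, and the cohorts leave the streak within hours of each other. Ventricular progenitors go first, when T is weak. Atrial and outflow progenitors follow when it is strong, and their descendants can be labelled about three times as completely. The early library will thus contain many late cells, blurring the differences being sought. Deeper sequencing cannot repair this.

Nor can drug clearance be trusted to purify the sample. Treatment a day before T appears yields few labelled cells, and neither this nor a smaller dose is known to exclude late mesoderm.

The populations must be established before sorting. Begin with two-hour matings, checking the morphology of parallel litters. Stain the relevant stages side by side for the oestrogen receptor domain and quantify nuclear signal at fixed microscope settings. This check matters because the evidence tying efficiency to Cre abundance is correlative. Determine when activity starts from nuclear entry and PCR of the recombined allele, and obtain its minimum duration by dosing ahead of driver expression.

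Next, postpone the dose in successive litters. In each E12.5 heart, measure the red fraction of myocardial area in every chamber. The regions that drop out first define the early cohort. For the late library, choose a time that largely spares ventricles while retaining atrial and outflow label. E7 plus 7 hours is a reasonable first try.

For the early library, use a driver that atrial progenitors lack, such as Foxa2-CreERT2 induced at E6 plus 21 hours. Plan to pool hearts, because only around a tenth of ventricular muscle will be marked and some hearts will be negative. Remove the outflow tract and select cardiomyocytes, since outflow, endoderm and axial mesoderm also label. Verify exclusion in formed atria, as the heart tube is too early to show it.

Even then, the resulting genes may reflect chamber identity as well as time of origin.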